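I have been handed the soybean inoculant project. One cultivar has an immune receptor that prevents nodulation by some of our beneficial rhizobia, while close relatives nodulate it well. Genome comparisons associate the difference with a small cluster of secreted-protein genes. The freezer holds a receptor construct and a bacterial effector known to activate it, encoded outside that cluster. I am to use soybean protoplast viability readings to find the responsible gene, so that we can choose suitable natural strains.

Association can only find what differs between strains. If all these rhizobia make the activating effector, my cluster might encode something that quiets the response. Testing candidates with just the receptor would never show that.

I will first check whether the nodulating strains express an intact effector, and confirm that it kills soybean protoplasts with the receptor. Then I need both versions of every candidate that varies in protein or expression.

My first plate must include receptor plus effector plus each version, giving S. Beside those go receptor alone (B), receptor plus effector (D), receptor plus each version, and receptor-free counterparts. I will fix the effector dose, top up with neutral plasmid, and work out (S − D)/(B − D) for each preparation.

Even partial rescue would point to suppression if only the nodulating strain's version gives it and neither moves the baseline. Receptor-dependent killing by only the excluded strain's version would point to recognition.

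This reasoning comes from pathogens, and I cannot assume it holds for mutualists. I will test both explanations and see whether the alleles predict nodulation across our strains.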